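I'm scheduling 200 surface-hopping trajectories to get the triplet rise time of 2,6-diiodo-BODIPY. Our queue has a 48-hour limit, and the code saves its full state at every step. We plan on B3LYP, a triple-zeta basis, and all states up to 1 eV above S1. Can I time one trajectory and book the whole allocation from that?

The queue limit would worry most people, but full checkpoints make restarts harmless.

The energy cutoff is less innocent. Selecting states by proximity assumes that their couplings are comparable. Mixing varies as the square of coupling over gap, so a state ten times farther away but a hundred times more strongly coupled mixes far more.

Your window mostly holds ππ* states, linked by a few cm⁻¹. Their strong partners, the iodine lone-pair charge-transfer states, belong about 2 eV above S1. Omit them and triplets may form too slowly. Simply widening the window overstates the mixing instead, because B3LYP lowers them by over 1 eV despite its good bright singlets. You would be timing a job that needs redoing.

Before booking, run ADC(2) with enough roots to reach both iodines' nπ* states and the C–I σ* states. Require your functional to place them properly, trying M06-2X and Tamm–Dancoff BHLYP first. Expect to need around six excited singlets and ten triplets, and base the booking on a pilot with that larger set.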